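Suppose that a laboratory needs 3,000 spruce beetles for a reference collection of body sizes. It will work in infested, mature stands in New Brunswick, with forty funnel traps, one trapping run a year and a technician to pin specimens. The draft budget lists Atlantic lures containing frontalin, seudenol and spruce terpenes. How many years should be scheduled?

The schedule depends on a capture rate, which here depends on a commercial imitation of a natural signal. Because populations differ in their signals, an imitation may fit badly, and its low yield is then mistaken for a fixed limit.

At about 25 beetles per trap or fewer, the listed lure implies three years or more. Much of that time is avoidable, probably because the lure departs from what eastern beetles emit.

Settle the bait before the calendar. The locally matched blend is MCOL, seudenol and spruce terpenes, omitting frontalin, and it catches some four to eleven times as many. At a conservative 95 per trap, 3,000 beetles require 32 traps, so forty may finish in one year. Support for these rates is limited. Run the new blend beside a few Atlantic lures, and hold a second year in reserve until identified counts confirm the gain.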